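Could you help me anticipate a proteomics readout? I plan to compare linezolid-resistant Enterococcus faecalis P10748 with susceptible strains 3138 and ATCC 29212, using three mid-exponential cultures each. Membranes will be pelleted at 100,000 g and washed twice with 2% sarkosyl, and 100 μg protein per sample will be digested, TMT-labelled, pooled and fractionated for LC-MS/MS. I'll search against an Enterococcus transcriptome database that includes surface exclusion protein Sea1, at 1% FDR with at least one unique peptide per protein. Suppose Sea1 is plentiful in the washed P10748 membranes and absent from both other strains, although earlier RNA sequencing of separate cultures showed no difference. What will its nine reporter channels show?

A false identification deserves consideration because one peptide suffices and RNA sequencing showed no difference. However, a plentiful protein of Sea1's size should yield several unique peptides, and its sequence is in the database. Transcripts from separate cultures need not match membrane protein abundance, so an artifact is unlikely.

Sarkosyl washing was developed to enrich Gram-negative outer membranes, which enterococci lack. It will strip many membrane proteins, but Sea1 is stipulated to remain plentiful afterwards, so its signal survives.

TMT ratios work best for proteins present in every sample. For an absent protein, co-isolated peptides, isotopic impurities and noise still supply reporter signal. Background would have to rival Sea1 itself to hide the difference, which is unlikely for abundant peptides after fractionation, but it will cap the apparent ratio.

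The three P10748 channels should therefore be strongly and consistently elevated, reflecting genuine Sea1. The six susceptible-strain channels should sit at a low, usually nonzero background, with some values possibly missing. The software will probably report finite enrichment, roughly several-fold to a few tens-fold. That figure is a lower bound and does not show that the susceptible strains express Sea1. Demonstrating absence would require targeted measurement of unpooled samples.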